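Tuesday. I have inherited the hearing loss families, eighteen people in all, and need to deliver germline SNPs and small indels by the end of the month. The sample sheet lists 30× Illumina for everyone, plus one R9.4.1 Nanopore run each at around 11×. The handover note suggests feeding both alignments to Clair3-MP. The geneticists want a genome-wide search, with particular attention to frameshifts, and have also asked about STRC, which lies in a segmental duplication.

A quick run on both alignments could hand the geneticists about three times the error of Illumina alone, with the worst damage among the indels they care about. Thin Nanopore coverage proposes poorly supported candidates, and its indel alleles disagree in homopolymers and short tandem repeats. I cannot trust the network to disregard them, even if it saw these depths in training.

I will first measure aligned depth per person and platform. My baseline is the better single-platform callset, almost certainly Illumina.

Then comes the decision that matters most. If the sheet is right, I leave Nanopore out. Anyone whose Illumina turns out to be under about 15× gets joint calling, because even 10× Nanopore helps there. Otherwise, an overall gain would take about 20× Nanopore alongside 20× Illumina, or 30× alongside 30×. At 50× Illumina I would expect none.

Next I need to consider variant type. Above roughly 15× Illumina, I would keep Illumina-only indels genome-wide even if we bought more of these long reads. STRC is tempting, since duplications can gain in both SNPs and indels with 30× of each, but I cannot assume that at 11×. Patching in joint calls for that region would need its own validation.

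These cutoffs are rough and narrowly supported, and other groups' experience is mixed, so I will check before committing. I will take a truth sample the models never trained on, downsample it to our depths, and make Illumina, Nanopore and joint callsets. I will score SNPs and indels separately, across the genome and within homopolymers, tandem repeats and duplications.

For each category I will calculate (1 − joint F1)/(1 − baseline F1). Joint calling gets used only if that is below one for the variants the families' analysis needs. A different chemistry or caller means repeating the check.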